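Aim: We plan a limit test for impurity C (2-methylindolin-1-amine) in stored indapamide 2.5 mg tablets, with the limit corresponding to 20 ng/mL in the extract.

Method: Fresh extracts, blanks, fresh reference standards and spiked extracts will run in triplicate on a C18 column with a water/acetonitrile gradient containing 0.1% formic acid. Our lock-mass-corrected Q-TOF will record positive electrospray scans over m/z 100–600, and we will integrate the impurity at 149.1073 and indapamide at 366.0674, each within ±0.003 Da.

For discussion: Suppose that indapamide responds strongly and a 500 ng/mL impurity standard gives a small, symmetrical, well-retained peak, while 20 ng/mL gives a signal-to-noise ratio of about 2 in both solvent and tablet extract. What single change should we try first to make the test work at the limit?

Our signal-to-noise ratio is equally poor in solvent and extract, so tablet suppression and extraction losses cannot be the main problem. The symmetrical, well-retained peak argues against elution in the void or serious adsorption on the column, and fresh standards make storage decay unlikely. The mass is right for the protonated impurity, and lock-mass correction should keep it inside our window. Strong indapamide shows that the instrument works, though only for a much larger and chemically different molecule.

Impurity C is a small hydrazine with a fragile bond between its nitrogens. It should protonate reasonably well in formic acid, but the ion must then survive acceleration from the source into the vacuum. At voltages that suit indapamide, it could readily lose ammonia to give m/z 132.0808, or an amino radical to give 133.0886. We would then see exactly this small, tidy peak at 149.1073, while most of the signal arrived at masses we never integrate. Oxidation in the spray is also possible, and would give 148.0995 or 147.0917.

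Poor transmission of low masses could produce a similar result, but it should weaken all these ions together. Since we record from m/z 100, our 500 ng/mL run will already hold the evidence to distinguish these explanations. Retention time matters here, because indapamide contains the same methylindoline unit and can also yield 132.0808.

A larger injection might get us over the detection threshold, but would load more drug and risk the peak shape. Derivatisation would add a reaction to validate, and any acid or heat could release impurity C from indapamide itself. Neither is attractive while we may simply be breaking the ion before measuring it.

But would gentler voltages bring the signal back to 149.1073? They could if fragmentation is responsible, but they would not undo oxidation. That is a serious risk here, because hydrazines oxidise easily and an indoline need only lose two hydrogens to become an aromatic indole. Much of our impurity could be arriving at 147.0917, already recorded but far outside our window.

We should therefore first change the ion we integrate. We will extract 147.0917 within ±0.003 Da from the existing 500 ng/mL run and compare it with 149.1073 and the possible fragments. If it dominates, we will adopt it and reprocess the blanks, 20 ng/mL standards and spiked extracts to see whether the gain is enough. Voltages and transmission can wait for that result.

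Protonated 2-methylindol-1-amine, a possible oxidation product in stored tablets, has exactly the same formula as this ion. We should therefore count a peak as impurity C only when its retention time matches the fresh standard.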